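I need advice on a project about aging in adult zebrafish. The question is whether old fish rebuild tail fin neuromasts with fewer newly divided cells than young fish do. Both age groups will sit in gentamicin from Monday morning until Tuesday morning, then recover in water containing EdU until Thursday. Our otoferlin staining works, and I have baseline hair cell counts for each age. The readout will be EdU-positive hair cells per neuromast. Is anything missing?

Move the EdU to Monday. Hair cells start dying early in the bath, and in larvae proliferation peaks roughly 12 to 21 hours after acute injury. By Tuesday, many precursors may have finished DNA synthesis. Their daughters would be unlabeled, which could erase the regenerative signal you want to compare between ages.

1. Give gentamicin and EdU together for 24 hours, with age-matched controls in EdU alone.
2. Sample each group at washout to count surviving hair cells.
3. Keep the others in plain water for 48 hours, then stain for EdU, otoferlin and nuclei.
4. Average double-positive counts per fish. Separately, subtract the group's washout mean from final hair cell counts to estimate replacement.

Support for this timing is limited to a qualitative observation and known kinetics in larvae, and division may continue after washout. At both ages, first try pulses during the bath, after it and spanning both. Damaged young fish should clearly exceed their controls before you interpret any age effect. If hair cells return without added label, revisit the window first.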